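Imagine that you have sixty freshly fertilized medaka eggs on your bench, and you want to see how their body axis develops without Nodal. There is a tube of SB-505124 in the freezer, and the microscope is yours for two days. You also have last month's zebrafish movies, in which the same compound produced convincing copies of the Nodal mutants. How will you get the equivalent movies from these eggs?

Most of you would dose at four cells, as in zebrafish, to get ahead of the signal. In medaka, however, treatment before the blastula stage makes the embryo disintegrate. So wait until you see blastulae, some 6–8 hours after fertilization at 28 °C. Then, ahead of gastrulation, add a mere 7.5 µM and leave it there. The embryos should hold together, lack somites, have badly disrupted nervous systems and often be cyclopic. This rests on little evidence, so include siblings in solvent alone and count deaths separately from defects.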